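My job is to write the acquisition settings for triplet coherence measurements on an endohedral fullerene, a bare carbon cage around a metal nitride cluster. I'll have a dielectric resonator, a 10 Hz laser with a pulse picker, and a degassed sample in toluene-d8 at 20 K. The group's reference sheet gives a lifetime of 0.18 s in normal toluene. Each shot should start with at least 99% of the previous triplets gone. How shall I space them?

The arithmetic is easy, but its input describes a very slow process in a different host. Independent decay channels add their rates, and I can only neglect a weak one if something much faster is competing with it. With nothing fast available, the environment gets a real say.

Here the whole rate is between five and six per second. I'm tempted to think that deuterium will affect only spin relaxation, since the molecule has no hydrogens. But its neighbours in normal toluene have plenty, and their vibrations probably accept some of its electronic energy. Losing a little over 1 s⁻¹ would bring the lifetime to about 0.24 s. The sheet would let me pick every ninth pulse, and I'd then have more than 2% left over while believing I had met the specification.

So I'll work on the basis that deuterating the glass alone can extend this triplet's life. A factor of 1.3 to 1.4 is weakly established but will do for planning, and it points to every twelfth pulse, or about 0.8 Hz.

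First I'll measure the real value, using every twentieth pulse and stepping the echo delay out to 1.4 s. I'll fit the early loss of polarization and the later absorptive decay separately. If the first is much faster, the second gives τ, and my spacing must be at least 4.6τ. Finally I'll double that spacing, make sure that neither the echo per shot nor τ moves, and add the lifetime to the sheet with "toluene-d8, 20 K" beside it.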